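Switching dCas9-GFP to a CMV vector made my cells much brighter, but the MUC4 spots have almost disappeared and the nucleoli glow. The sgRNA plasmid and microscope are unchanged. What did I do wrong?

You're most likely making too much dCas9-GFP. MUC4 has a fixed number of binding sites, so extra protein only raises the background and hides the spots. The guide also becomes limiting, and dCas9 without a guide tends to collect in nucleoli.

Look at the dimmest green cells in your existing dish, with the exposure and contrast reset for them. If they show spots, you have your answer. Check that the bright nuclei aren't simply saturating the detector, too.

For the next transfection, try a fifth, a tenth and a twentieth of your current dCas9 plasmid amount. Keep the sgRNA plasmid constant, make up the total DNA with empty vector, and image at 24 to 48 hours with the old vector alongside. Pick cells that look about as dim as your old ones.

CMV is hard to tame by dilution, so for routine work I'd return to the old vector or use a weaker promoter such as PGK. Another good option is a Tet-inducible stable line with little or no doxycycline, sorted for low GFP.

If even dim cells lack spots while the old vector works, sequence the new construct and compare its localisation signals and linker with the old one. Confirm that it's the same Cas9 species and carries both inactivating mutations, since an active nuclease would cut the locus.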